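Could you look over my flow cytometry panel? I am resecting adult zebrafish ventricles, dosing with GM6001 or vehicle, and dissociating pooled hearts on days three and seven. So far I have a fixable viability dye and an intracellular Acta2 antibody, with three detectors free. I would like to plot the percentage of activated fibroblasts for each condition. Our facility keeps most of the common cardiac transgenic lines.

Use the spare detectors for cell identity. An Acta2 gate misses activated fibroblasts after resection, because they upregulate postnb and fn1a/b without measurably upregulating acta2. It also collects the extra Acta2+ cells that appear with GM6001, which are negative for a col1a2 reporter.

1. Use fish carrying col1a2 and fli1a reporters, include uninjured pools, and confirm that both signals survive fixation.
2. Gate fibroblasts as col1a2-positive and fli1a-negative. Endocardium transcribes col1a2 too, and endothelium makes up nearly half the uninjured ventricle.
3. Divide Acta2+ events in that gate by all Acta2+ events. Anticipate a value close to zero.
4. Verify this on sections, where you can exclude vascular smooth muscle by position. The expectation rests on limited first-week staining, so check tcf21 as well.
5. For your activation plot, show fibroblast frequency alongside postnb and fn1a/b expression in fibroblasts sorted from an unfixed aliquot.

Plot the unassigned Acta2+ events separately as cells of unknown identity. Calling them "myofibroblast-like" would imply an origin you have not shown.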